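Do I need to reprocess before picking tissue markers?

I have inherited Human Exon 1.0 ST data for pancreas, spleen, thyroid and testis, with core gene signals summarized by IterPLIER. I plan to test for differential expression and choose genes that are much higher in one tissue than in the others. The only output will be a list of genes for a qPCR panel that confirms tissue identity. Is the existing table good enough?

Best answer: Yes, it is suitable for that job.

The time to worry about this processing is when you calculate a splicing index, meaning an exon's log change minus that of its gene. On these arrays, if the gene values come from IterPLIER and the exon values from PLIER, with 16 added before logging, the index runs against expression. Significant exons are then overwhelmingly labeled skipped in genes that go up and included in genes that go down. Anyone doing that analysis should switch both levels to RMA and confirm that the index no longer follows gene change.

Your output is a list of genes, so you never subtract one kind of summary from the other. For finding which genes are differentially expressed, PLIER-based processing gives up little to RMA.

Do your usual array quality checks, test the log signals across tissues, and correct for multiple testing. Keep the IterPLIER table, and order qPCR primers for the genes that stand out most consistently in each tissue.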